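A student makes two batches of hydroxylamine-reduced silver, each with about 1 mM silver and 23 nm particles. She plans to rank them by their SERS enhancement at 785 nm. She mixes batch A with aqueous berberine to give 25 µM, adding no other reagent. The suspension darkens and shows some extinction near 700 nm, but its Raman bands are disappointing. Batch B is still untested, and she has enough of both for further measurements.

**Question 1. What should she do before judging batch A, and why?**

She should repeat the test at 1 µM. She can add 50 µL of 20 µM berberine to 950 µL of fresh colloid, mix and measure at once. Berberine causes the aggregation, and the kind of aggregate matters more than the number of molecules supplied. The signal is sharply highest around 1 µM and several times lower throughout 10-100 µM. Going down to 0.1 µM loses it entirely. Too little probably fails to neutralise the particles, while an excess may reverse their charge, but this mechanism is unproven.

**Question 2. Could the darkening or a coverage calculation have identified the right dose?**

Neither could. Overdosed colloid aggregates too, and the monolayer expression c = Nπd²/a, with molar particle concentration N, diameter d and molecular footprint a, yields about 0.2-5 µM depending on the estimate of N. That covers the whole peak.

She should instead look for the concentration giving the strongest extinction band near 700 nm. Because the 1 µM figure rests on limited evidence, she can check it with mixtures at 0.1, 1, 10 and 100 µM, then add points around the best. At each, she should record extinction and the Raman area at 1242-1308 cm⁻¹. If several normalised bands trace the same curve, molecular reorientation is an unlikely explanation.

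**Question 3. How should she rank the batches?**

She should test both at 1 µM, with equal mixture ages and identical settings, and repeat the spectra. A gap of 5-10% is within expected scatter. The analytical enhancement factor is (I_SERS/c_SERS)/(I_Raman/c_Raman), where I is band area, c is concentration and the Raman terms refer to a silver-free solution. It counts unadsorbed molecules too. Using 25 µM would penalise A twice, through a weaker signal and a larger divisor.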